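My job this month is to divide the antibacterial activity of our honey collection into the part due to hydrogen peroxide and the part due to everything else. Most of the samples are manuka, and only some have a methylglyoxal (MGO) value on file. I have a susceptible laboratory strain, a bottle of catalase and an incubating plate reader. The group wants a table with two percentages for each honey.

My first instinct is to call whatever catalase removes peroxide. But catalase can also shorten the delay caused by MGO alone, which would inflate my first percentage and shrink the second. Catalase-only wells and peroxide spikes won't expose that. With no established correction factor, I have to measure it.

First, I'll make artificial honey with MGO matched to each sample, bracketing the unknowns with 200, 600 and 1,500 mg/kg. Real and artificial honeys get identical dilutions from 1 to 32% w/v, with and without catalase. Untreated, catalase-only and sugar-only controls stay in, even if that takes extra plates.

I'll use the least catalase that clears a peroxide spike in honey, and test the same mass of albumin. The mechanism is unsettled, but albumin rescue would point to protein binding.

At about 1,000 cells/mL, I expect delays around 1–4% and no growth around 8–16%, so I'll add doses where delays are measurable. I need 24-hour curves, because delayed cultures usually catch up in density.

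For each well, I'll interpolate when blank-corrected OD reaches 10% of the untreated maximum. Subtracting the time for broth with the same catalase treatment gives the delay, D. Wells that never cross get recorded as over 24 hours and stay out of the arithmetic.

At each concentration, I then need two differences:

P = D(honey) − D(honey + catalase)

R = D(MGO) − D(MGO + catalase)

My table will show a peroxide share between roughly (P − R)/D(honey) and P/D(honey). If R is negligible, plain subtraction stands. If P doesn't exceed R beyond replicate error, I haven't shown any peroxide contribution.

This adjustment is unvalidated. It assumes that delays add and that MGO acts alike in both honeys, so I'll check it against measured peroxide production. I'll label the remainder non-peroxide, since it needn't all be MGO. For samples giving all-or-nothing growth, I'll compare minimum inhibitory concentrations.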